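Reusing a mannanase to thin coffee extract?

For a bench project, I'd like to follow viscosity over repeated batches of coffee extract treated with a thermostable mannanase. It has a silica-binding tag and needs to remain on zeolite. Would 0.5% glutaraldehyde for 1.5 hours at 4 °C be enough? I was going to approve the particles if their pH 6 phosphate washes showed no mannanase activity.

Use 10% for that incubation, which leaves tagged mannanase with no detectable elution. The shortfall at 0.5% is known from a β-glucosidase bound the same way, where betaine removes about half. Your washes would pass even uncrosslinked particles, since the tag holds in phosphate.

Test an aliquot with 1 M betaine at pH 6 instead, using three 100 µL rounds of five minutes at room temperature. Assay particles and eluates, including an uncrosslinked control. Move on to coffee once the control releases its mannanase and the treated particles keep theirs.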